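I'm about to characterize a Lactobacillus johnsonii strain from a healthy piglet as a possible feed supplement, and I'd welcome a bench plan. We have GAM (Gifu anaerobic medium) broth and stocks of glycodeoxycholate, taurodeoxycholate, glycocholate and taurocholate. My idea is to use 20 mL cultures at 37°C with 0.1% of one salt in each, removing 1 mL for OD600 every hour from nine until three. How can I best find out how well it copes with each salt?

Halve the glycodeoxycholate to 0.05%, which is 10 mg in your 20 mL. With 0.1%, a GAM culture that pipettes easily in the morning may be turning solid by afternoon, leaving you without valid readings to finish the curve. Use 20 mg of each other salt. Taurodeoxycholate looks as though it should share the problem, given the common core, but it is suitable at 0.1%.

Spend a day checking this with your own broth, since the advice rests on scant evidence. Incubate sterile and inoculated versions of every condition from nine until three, testing hourly that they run freely when tilted and enter a tip smoothly. Reduce and recheck any dose that turns viscous.

On assay day, include a culture without bile. After subtracting blanks, express tolerance at each hour as 100 × OD600 with salt / OD600 without salt. Only viable counts will establish killing.

Should you need glycodeoxycholate data at 0.1% or higher, find the minimum inhibitory concentration on MRS agar, using roughly 0.1–0.75% and five days of anaerobic incubation.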